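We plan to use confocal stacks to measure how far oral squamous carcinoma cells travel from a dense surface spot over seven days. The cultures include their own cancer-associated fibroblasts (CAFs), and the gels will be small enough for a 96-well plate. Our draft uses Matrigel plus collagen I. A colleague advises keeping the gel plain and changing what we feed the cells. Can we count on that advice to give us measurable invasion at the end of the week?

Yes. For head and neck cultures spotted on the surface, pure Matrigel with the right medium gives invasive growth on an intact gel for seven days. The design follows from what a stack records.

A cell's measured displacement is its movement through the gel plus the movement of the gel carrying it. Displacement therefore represents invasion only while the gel holds its shape.

Your draft breaks that condition. With densely spotted tumour cells and CAFs, small collagen-enriched gels contract and break down after some five days. Cells carried inward can look like cells that invaded less, and optical sectioning does not prevent this. Stronger pulling by CAFs and a more easily compacted gel are both candidate explanations, neither proven. With no safe collagen dose defined, the first requirement is to remove it.

Removal alone leaves little to measure, because Matrigel with ordinary serum medium gives small, non-invasive tumoroids. The second requirement is thus a medium that produces invasion. Endothelial medium does so, but used alone on plastic it yields spheroids lacking CAFs. The third requirement is to keep those fibroblasts during expansion.

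These requirements give the procedure:

1. Mix complete Endothelial Cell Growth Medium 2 with an equal volume of CAF-conditioned DMEM/F12 containing 10% serum, and expand the cells in it. Harvest before the cultures contract, as they eventually do on plastic.
2. Put 30 µL of pure 4 mg/mL Matrigel in each imaging well and let it set for two hours.
3. Place 5,000 cells at a single point on the surface.
4. Feed with the same mixture and collect stacks through day seven.

A longer run, another tumour type or injection into the gel would need its own confirmation of stability and invasion. Invasion through collagen fibres would need collagen and a readout before contraction begins. Your question calls for none of these, so take your colleague's advice and use the four steps.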